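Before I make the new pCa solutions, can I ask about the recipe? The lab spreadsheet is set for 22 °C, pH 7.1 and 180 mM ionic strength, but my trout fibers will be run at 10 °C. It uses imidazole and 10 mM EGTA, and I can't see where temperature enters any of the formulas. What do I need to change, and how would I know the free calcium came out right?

You need to recalculate with binding constants for 10 °C and set the pH at 10 °C. Temperature is probably hidden in the spreadsheet's fixed constants.

1. Use MaxChelator or a similar program, entering 10 °C, your pH, ionic strength, EGTA, magnesium and ATP. Try reproducing the 22 °C recipe first to reveal any differences in constants. Keep pH 7.1 unless you want to mimic the higher intracellular pH of cold fish.
2. Rebalance the salt to 180 mM ionic strength, counting the KOH and the extra protonated imidazole.
3. Calibrate the meter and titrate at 10 °C. This matters most, because imidazole's pKa rises about 0.25 over that cooling, and a 0.1 pH error shifts pCa by about 0.2.
4. Make pCa 9 and pCa 4.5 stocks, mix them in the newly calculated ratios, and recheck the pH cold.

To verify free calcium, use a calcium electrode at 10 °C, calibrated with commercial standards corrected for temperature and ionic strength. Expect about 28 mV per pCa unit, and accept agreement within roughly 0.1 pCa. Without an electrode, a repeatable force-pCa curve shows consistency, though not accuracy.

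If readings are off, check pH, then EGTA purity, which is often a few percent low. Use a standardized CaCl2 solution, since the solid absorbs water.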